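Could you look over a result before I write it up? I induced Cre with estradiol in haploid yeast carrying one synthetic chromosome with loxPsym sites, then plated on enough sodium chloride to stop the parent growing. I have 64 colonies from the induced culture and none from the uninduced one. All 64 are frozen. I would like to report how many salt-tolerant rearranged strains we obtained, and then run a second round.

For now, report 64 candidates. The empty plate shows that growth depended on induction, but it cannot measure background within the induced culture. Recombination kills or slows many cells, favoring those that escape it, so more than half of your colonies may be unrearranged. That expectation rests on little evidence, and you should measure your own fraction.

Test randomly chosen isolates beside the parent, using PCR primers flanking loxPsym sites so that inversions register. Sequence several PCR-negative isolates and inspect split reads and coverage. The rearranged fraction is about p + (1 − p)q, where p is the PCR-positive fraction and q is the fraction of sequenced negatives with rearrangements. Give the counts and uncertainty.

Before round two, install a Cre reporter. Put convergent URA3 and LEU2, lacking start codons, between oppositely oriented wild-type loxP sites behind one promoter and start codon. Inversion turns Ura+ cells Leu+. Plate on salt medium without leucine to demand Cre activity and tolerance together. Expect few colonies, strongly enriched for rearrangements, and genotype those too.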